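**Deprotecting brominated aminophenols**

A plant biochemist would assume that the phenylalanine in an extract came from the leaf. Yet slight acidity during extraction makes more of it from a fragile precursor, arogenate, and inflates the reading wherever that precursor is plentiful.

A protein chemist likewise expects maleimide dye to sit on cysteine. Given a blocked cysteine and a night to react, it settles on amines, and the fluorescent product looks right. Each procedure performs more chemistry than its user intended.

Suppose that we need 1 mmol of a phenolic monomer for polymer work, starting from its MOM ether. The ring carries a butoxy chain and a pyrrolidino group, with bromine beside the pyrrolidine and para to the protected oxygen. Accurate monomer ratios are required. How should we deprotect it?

Our extra reactive site, like arogenate or the amines, lies exposed to the treatment: it is the brominated carbon of a very electron-rich ring. Attack there would leave fewer coupling sites than the weight implies.

In similar catechol ethers, HCl can cause both debromination and replacement by chlorine, probably because halide removes bromine from the protonated ring. Suspect the same here. Shorter exposure is part of the protein chemist's cure, but our first move is to match the acid to the ring halogen.

1. Begin with a small portion of free base, at about 0.1 M in dry methanol at −60 °C.
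2. Slowly add acetyl bromide, 0.30 mL per mmol, to generate HBr.
3. Stir cold for 30 minutes, then for about 12 hours at room temperature.
4. Check by LC-MS for ions 44 and 78 units below the ⁷⁹Br product.
5. If they are absent, scale up and evaporate to the hydrobromide.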